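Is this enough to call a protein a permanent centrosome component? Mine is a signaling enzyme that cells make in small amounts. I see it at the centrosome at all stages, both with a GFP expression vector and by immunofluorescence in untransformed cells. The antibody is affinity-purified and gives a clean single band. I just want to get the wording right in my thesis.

No. Describe both observations and say that native timing is unresolved. An overproduced enzyme can sit at centrosomes that it normally visits briefly. Separately, a single band can conceal a second protein of similar size, and centrosomes contain many permanent coiled-coil proteins that an antibody might bind. Either fault produces constant labeling, so matching pictures cannot exclude them.

To settle it, fuse mNeonGreen to the chromosomal gene under its own promoter and verify the insertion by PCR. Should you need more light, use two linked copies of the tag and leave expression alone. Add red tubulin, film at low illumination from interphase through cytokinesis, and score when the spot comes and goes relative to mitotic entry and anaphase. Confirm that the line grows normally and that mitosis takes its usual time.

Prefer that line's answer if it is healthy, reporting blank stages as "not detectable." Your protein might still be permanent, as structural proteins can be. Hidden cross-reaction is plausible but poorly established, so check whether your staining survives knockout or depletion.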